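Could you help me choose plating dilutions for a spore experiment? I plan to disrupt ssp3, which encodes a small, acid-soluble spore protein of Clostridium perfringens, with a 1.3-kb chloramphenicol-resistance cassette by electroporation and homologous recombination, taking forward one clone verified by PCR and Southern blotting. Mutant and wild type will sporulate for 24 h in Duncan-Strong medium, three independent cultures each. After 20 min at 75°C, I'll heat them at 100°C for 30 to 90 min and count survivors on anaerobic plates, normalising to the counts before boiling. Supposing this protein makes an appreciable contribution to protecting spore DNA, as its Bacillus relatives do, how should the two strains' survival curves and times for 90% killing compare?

I start from what these proteins do. They coat spore DNA and protect it so well that moist heat normally kills through damage to other components. With less protection, DNA damage adds another route to death, so killing speeds up.

I wonder whether the other Ssp proteins could cover for the loss. They probably soften it, but erasing the difference would require almost complete compensation, which your supposition rules out. I therefore expect a partial defect, smaller than if all these proteins were missing.

Could the mutant simply sporulate less well? That would change the dilutions needed, but the 75°C step removes vegetative cells, and normalising to the surviving spores corrects for yield. It would only mislead if that mild heating killed a large, fragile share of mutant spores, which seems unlikely in a strain able to withstand boiling.

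The larger practical uncertainty is the parent strain. Food-poisoning isolates with chromosomal cpe often need tens of minutes or more at 100°C for 90% killing, whereas many others need only a few minutes. Your schedule suits the first kind. If yours is the second kind, or is uncharacterised, I would add samples at 2, 5 and 10 minutes.

I expect the mutant's log survival curve to fall more steeply, with a shorter time for 90% killing and a gap that widens with heating. As a rough planning example, times of 60 minutes for wild type and 30 for the mutant would leave about 32%, 10% and 3% versus 10%, 1% and 0.1% at 30, 60 and 90 minutes. Assuming roughly 10⁷ spores per ml and 0.1 ml per plate, I would plate 10⁻³ to 10⁻⁵ before boiling, 10⁻² to 10⁻⁵ for heated wild type, and undiluted to 10⁻⁴ for the heated mutant. I would shift those ranges to match your actual spore yields.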